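**Background**

It is tempting to decide that a gene has no effect on B cell competition when knockout and normal mice respond alike. But if the immunising protein is crowded with a chemical tag, tag-binding cells win overwhelmingly in both. Sparser tagging lets rivals coexist and can expose the gene's effect. In general, an outcome near its extreme says little about the forces behind it.

**Exercise**

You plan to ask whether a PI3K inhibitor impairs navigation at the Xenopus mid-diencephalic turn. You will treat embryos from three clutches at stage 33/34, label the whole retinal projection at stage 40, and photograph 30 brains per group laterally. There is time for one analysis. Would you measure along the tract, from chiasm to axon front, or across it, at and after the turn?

**Solution**

Ask how many members of the labelled population must succeed for each score to look normal. When a minority will do, the score stays at its top value through a wide range of damage.

Length is such a score. Just as the tag-binding cells can hardly win more completely, the front can advance no further than its target, however many axons follow. Equal lengths would probably lead you to underrate the drug. The immunologist must adjust the stimulus, but you need only read the same pictures differently.

Measure across. PI3K inhibition causes a partial stall, in which many axons stop at the turn and the rest proceed to the tectum. With the images coded, take W1 perpendicular to the tract at the turn, and W2 at the widest part beyond. Calculate W2/W1 for all well-filled brains. Expect about 1 in controls and roughly half that with effective inhibition. Width only approximates axon number, so report this as a width ratio, without converting it to a percentage stalled.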